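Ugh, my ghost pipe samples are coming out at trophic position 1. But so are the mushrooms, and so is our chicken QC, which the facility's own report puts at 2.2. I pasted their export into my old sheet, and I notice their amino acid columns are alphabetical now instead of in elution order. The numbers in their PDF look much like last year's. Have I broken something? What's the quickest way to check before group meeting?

Almost certainly your sheet is reading the wrong columns, and the data are fine. Its formulas still point to where Glu and Phe sat in elution order. The chicken is the giveaway, since the facility gets 2.2 from the same measurements.

Click the chicken's trophic position cell and check which amino acids it uses against the headers in the original export. Then calculate it by hand from the PDF. The usual terrestrial equation is TP = (Glu − Phe + 8.4)/7.6 + 1, so 2.2 needs Glu about 0.7‰ above Phe. Glu may be labelled Glx.

If that gives 2.2, paste the export into a fresh tab and repoint the formulas, ideally with XLOOKUP on the header names so that order no longer matters. If the columns were right, check for shifted sample rows, then compare your constants with theirs, including the sign of beta. The aquatic equation uses −3.4 in place of +8.4 and lowers everything by about 1.6. If time runs out, present values calculated directly from the PDF.

After the fix, expect the chicken at 2.2 and the mushrooms at roughly 2 to 3. The ghost pipe may stay near or below 1, which needn't be another error. Plants can enrich their Phe while making phenolics, lowering the apparent trophic position even when their nitrogen comes from a fungus.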